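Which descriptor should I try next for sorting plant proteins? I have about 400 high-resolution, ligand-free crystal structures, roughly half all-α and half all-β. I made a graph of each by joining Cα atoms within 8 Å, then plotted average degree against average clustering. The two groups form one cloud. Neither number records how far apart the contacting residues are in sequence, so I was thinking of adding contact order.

Change the 8 Å before adding anything. Those same two numbers can separate your groups near 5.5 Å. The likely reason is that contacts two and three residues apart close triangles in helices at that distance, while sheets have few. At 8 Å, both have plenty.

Rebuild from 5.0 to 8.5 Å, taking 0.1 Å steps between 5 and 6, and keep sequence neighbours linked. Small steps matter because separation only appears below about 6 Å and collapses by 5.0 Å, where little but backbone remains.

For each graph, compute k = 2 × links/residues and C, the residue average of 2t/[d(d−1)], where d counts neighbours and t counts links among them. Fit a logistic regression on k and C at every distance. Pick the distance using training data, then score each class on held-out families. Report how wide the working range is.

If you have all the heavy atoms, linking only chain neighbours and chemically interacting residues is less sensitive to distance. Neither version will sort out mixed α/β or α+β folds.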